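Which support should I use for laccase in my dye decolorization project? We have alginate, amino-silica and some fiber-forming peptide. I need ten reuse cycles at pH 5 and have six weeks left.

Use amino-silica with glutaraldehyde, since covalent attachment gives you the best chance of ten cycles. Activate with 1 to 2% glutaraldehyde at pH 7 for an hour in a hood, wash thoroughly, then add 10 to 20 mg protein per gram overnight at 4 °C. Wash until no activity comes off.

- Alginate is the fallback if coupling inactivates your laccase, though it tends to leak. Use acetate buffer with calcium, since citrate and phosphate weaken the beads.
- Peptide fibers are only worth your six weeks if you already have a working protocol.

Aim to test all ten cycles by week two, leaving time for adjustments and replicates. Run a support control with heat-inactivated enzyme throughout, because amino-silica adsorbs anionic dyes at pH 5, which can look like enzymatic decolorization.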